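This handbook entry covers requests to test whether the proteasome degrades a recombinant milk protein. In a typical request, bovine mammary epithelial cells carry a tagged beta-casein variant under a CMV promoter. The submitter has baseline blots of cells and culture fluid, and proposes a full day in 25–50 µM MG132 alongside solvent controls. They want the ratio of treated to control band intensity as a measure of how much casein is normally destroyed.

The telling detail is the day-long, high-dose exposure. It can lower even constitutively driven mRNA, so casein may fall severalfold inside and outside the cells when you expected it to accumulate.

1. Titrate first, using 1–10 µM for 2–8 hours with solvent controls. Select the mildest treatment that accumulates polyubiquitin and maintains viability and casein mRNA, because the ratio assumes unchanged synthesis.
2. Pair every blot with RT-qPCR, reported as 2^(−ΔΔCt). Use DNase and controls without reverse transcriptase, because vector DNA amplifies. Check reference stability at equal RNA input, because references can shift too.
3. Blot the pellet as well as lysate and fluid, since aggregation can resemble loss.
4. Switch to a short chase if transcript and protein both fall, because abundance then cannot settle the question.
5. Assay an unrelated reporter from the same vector to reveal promoter-level or global effects.
6. Confirm slower loss with epoxomicin, which is more selective.

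These safeguards rest on sparse evidence, and some cells increase CMV expression instead. Record the direction for each line.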